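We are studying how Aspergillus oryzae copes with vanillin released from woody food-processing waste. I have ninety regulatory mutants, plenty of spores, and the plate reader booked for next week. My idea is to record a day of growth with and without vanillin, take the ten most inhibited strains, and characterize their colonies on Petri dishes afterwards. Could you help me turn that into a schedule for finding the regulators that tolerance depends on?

Put all ninety on agar next week, alongside the liquid run. If only your top ten reach dishes, you will lose any mutant that starts normally in liquid but extends its hyphae poorly under stress. That can happen with furfural in Neurospora. The evidence is narrow, so let your paired results show whether it applies to vanillin.

Beforehand, use the parent to find a moderate and a strong dose for each format, keeping carbon source and solvent constant.

Inoculate treated and control dishes equally, with three independent replicates and the parent in every batch. Measure radii for several days, allowing stalled colonies to recover. Note when growth starts, then fit its rate. Compute S as the fraction of its untreated rate that a mutant retains, divided by the fraction the parent retains. Sensitive strains fall below one.

From the reader, extract added lag and endpoint inhibition as separate scores. Pursue every strain that repeatedly does worse than the parent's range on any score, even if that exceeds ten. Finish with germination counts and complementation in whichever format showed the defect.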